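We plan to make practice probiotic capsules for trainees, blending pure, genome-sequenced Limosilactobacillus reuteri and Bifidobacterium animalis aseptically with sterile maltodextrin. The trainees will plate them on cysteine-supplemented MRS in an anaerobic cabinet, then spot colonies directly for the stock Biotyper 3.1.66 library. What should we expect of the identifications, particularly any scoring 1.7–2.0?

Most people would fear losing the bifidobacteria to oxygen, but your cabinet takes care of that.

Modest scores from quick smears do bring another problem to mind. A library search can put a sample under a close relative's name, probably because their protein profiles are so alike. On this version, probiotic colonies reported as Lacticaseibacillus zeae in that range are most likely Lacticaseibacillus rhamnosus, its numerous references notwithstanding, and should be tested for that first.

That confusion needs a member of their closely related group on the plate. You are building the blend from two verified strains, and neither belongs to it. They are also very distant from each other.

Expect your two species, with some lower scores while the trainees learn to smear. Outside that troublesome group, low-scoring names are almost always right. Have them record each name and score in the usual way, without follow-up PCR.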